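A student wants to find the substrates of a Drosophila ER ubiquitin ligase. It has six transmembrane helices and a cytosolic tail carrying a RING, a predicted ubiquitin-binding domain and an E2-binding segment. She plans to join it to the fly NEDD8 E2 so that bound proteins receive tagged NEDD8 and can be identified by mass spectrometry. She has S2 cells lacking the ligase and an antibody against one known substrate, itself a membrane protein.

**1. Most people would first delete the RING and keep everything else. Why is that risky?**

A fusion that retains the multipass region can be expressed yet transfer almost no NEDD8. Short cytosolic fragments can work where it fails, even on membrane-anchored substrates.

**2. What should she build?**

She should make three RING-free fusions together: the ubiquitin-binding domain alone, that domain extended through the E2-binding segment, and the whole protein minus its RING. Domains annotated as binding ubiquitination machinery can be enough for labeling. This advice rests on one ligase, AMFR, so her own pilot must settle the ranking in flies.

**3. How does she choose among them?**

She expresses each with His-biotin-tagged NEDD8 in the knockout cells, using unfused ligase as the baseline. After confirming expression, she blots for total NEDD8 conjugates and tests modification of her known substrate. Only constructs that raise both go to mass spectrometry, however unnatural they look. If two pass, she screens both, then validates candidates with the intact ligase.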